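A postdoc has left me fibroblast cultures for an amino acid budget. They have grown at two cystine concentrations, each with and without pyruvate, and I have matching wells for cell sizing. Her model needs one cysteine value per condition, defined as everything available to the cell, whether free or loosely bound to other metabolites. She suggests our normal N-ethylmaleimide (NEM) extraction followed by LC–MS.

Does the pyruvate spoil her plan? It ties up some cysteine as the thiazolidine 2MTDC, and NEM draws that cysteine back out as it removes free thiol. This misleads anyone who wants only the free fraction, because sequestration can vanish from the data. That job calls for plain methanol extracts and the triose phosphate conjugates 1DC and 3GC as surrogates.

Her definition, however, includes the loosely bound fraction. Cysteine released during capping belongs in her number, so NEM measures the right pool and the surrogates would answer a different question.

I will go ahead as she suggests. The cells get two cold saline washes and 500 µL per well of 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7. After centrifuging and drying, I will reconstitute in proportion to cell volume and measure Cys–NEM at [M+H]⁺ 247.0747 against a labelled standard. I will head the column "total available cysteine" so that its meaning stays clear.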